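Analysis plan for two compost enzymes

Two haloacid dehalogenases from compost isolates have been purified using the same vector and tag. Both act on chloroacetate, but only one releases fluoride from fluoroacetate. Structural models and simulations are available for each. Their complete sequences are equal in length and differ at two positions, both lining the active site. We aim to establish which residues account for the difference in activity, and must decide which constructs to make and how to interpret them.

The natural first move is to compare the active sites and exchange the residues that differ, and we will do so. That strategy can fail between divergent members of this family, where the C-terminal tail and other remote positions also affect specificity. A transplanted active site may then give dechlorination alone, and choosing among such homologs calls for a classifier built on full sequences with measured activities. Our two proteins are identical everywhere outside the active site. No remote difference exists to explain their behavior, so ordinary reciprocal mutagenesis answers the question.

1. We will make two single mutants of the defluorinator, each carrying one residue from its partner. Together with the parents, these cover all four combinations. Every insert will be sequenced in full.
2. We will prepare three independent batches of each protein under the same conditions, checking purity and concentration.
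3. Equal amounts of enzyme will be incubated with 1 mM fluoroacetate in HEPES at 37 °C, alongside enzyme-free blanks. We will sample early for initial rates and at 24 hours for weak activity.
4. Fluoride will be quantified by ion chromatography, with standards made in reaction buffer. Specific activity will be the blank-corrected fluoride released, divided by time and enzyme mass, within the linear range. Undetectable activity will be reported as an upper bound.
5. Each batch will also be tested on chloroacetate. A mutant that acts on neither substrate will be classed as generally impaired and will not count as a change in specificity.
6. We will report means and confidence intervals across batches. If only one exchange removes defluorination while sparing dechlorination, we will assign the main effect to that position. If each does, both residues are needed. If neither does, either residue can sustain some activity.

The structural models will serve to illustrate where the substitutions lie. Our conclusions will apply to this protein background and these two substrates.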